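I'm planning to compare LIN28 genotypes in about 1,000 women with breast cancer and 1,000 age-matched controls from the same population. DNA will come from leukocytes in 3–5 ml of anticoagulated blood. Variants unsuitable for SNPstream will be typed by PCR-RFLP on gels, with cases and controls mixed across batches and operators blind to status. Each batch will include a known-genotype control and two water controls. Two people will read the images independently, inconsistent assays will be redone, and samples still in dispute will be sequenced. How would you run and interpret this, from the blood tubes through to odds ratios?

Start with coded tubes, preferably EDTA because heparin inhibits PCR. Extract leukocyte DNA by one method, check its concentration and purity, and normalise it to roughly 10–20 ng/µl. Several millilitres of blood will provide ample DNA.

For SNPstream, inspect the genotype clusters. For RFLP, confirm a single PCR product, digest with excess enzyme, and run a gel that resolves every expected fragment. Choose a known-genotype control carrying the cuttable allele, and repeat any batch in which it fails or the water controls amplify.

Could variable digestion or band reading distort the association? A partial digest can make a cuttable homozygote look heterozygous, but creating a false association would require errors to differ between cases and controls. Mixed batches and blinding guard against that, while the controls, independent readers, repeats and sequencing should leave few errors overall. A residual rate of roughly 1% would generally pull a common variant's odds ratio only slightly towards one, far less than its sampling uncertainty. Your safeguards are adequate.

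Before unblinding, finalise the calls and apply a call-rate threshold, such as 95%. Then compare missingness between groups and check Hardy–Weinberg equilibrium in controls.

Use logistic regression adjusted for age and prespecified covariates, or conditional logistic regression if the women were individually matched. Make the per-allele model primary, also report heterozygotes and minor-allele homozygotes against common homozygotes, and correct for the number of variants tested. At a minor allele frequency near 20%, you would have roughly 80% power for a per-allele odds ratio of 1.25 before that correction.

Run the study as planned and report the odds ratios with 95% confidence intervals. An association that survives correction is credible evidence that the variant, or one linked to it, is associated with breast cancer risk in this population, while a narrow interval around one argues against a substantial effect.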